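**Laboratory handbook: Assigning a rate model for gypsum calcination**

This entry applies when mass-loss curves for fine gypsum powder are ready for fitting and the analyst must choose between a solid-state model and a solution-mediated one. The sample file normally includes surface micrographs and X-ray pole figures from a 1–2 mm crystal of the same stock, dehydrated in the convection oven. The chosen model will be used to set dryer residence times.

A quick reading of featureless pole figures would assign the powder a mechanism that may belong only to the large crystal. At that size, retained water seems to dissolve and regrow the interior, even beneath aligned surface needles.

1. **Grind raw stock below 35 µm first.** Short escape paths for water let orientation survive, which airflow alone cannot achieve.
2. **Hold it at 130 °C for an hour and reweigh.** Complete conversion to bassanite removes 15.7% of the mass.
3. **Store it under dry nitrogen and prepare carbon-coated grids using absolute ethanol.** Moisture can alter the product.
4. **Collect and index rapid electron diffraction patterns at several sites per grain.** Lingering can produce anhydrite or CaO.
5. **Favour the solid-state model if several porous, once-single grains give single-crystal spots.** These indicate inherited orientation.
6. **View a large piece in transmitted light after 30 minutes at 100 °C.** Cavities with tangled fibres support a separate solution route.
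7. **Repeat at the dryer's humidity and feed size.** Neither the effect of damp air nor the size boundary is established.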